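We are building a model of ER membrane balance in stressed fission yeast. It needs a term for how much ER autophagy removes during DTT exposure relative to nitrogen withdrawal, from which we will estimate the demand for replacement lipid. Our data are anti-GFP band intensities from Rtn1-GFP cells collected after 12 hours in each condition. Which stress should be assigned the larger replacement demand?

Free GFP appears only after both delivery and proteolysis. Roughly, then, cleaved fraction C = D × P, where D is the fraction delivered and P is the share of that digested. Hence:

D(DTT)/D(starved) = [C(DTT)/C(starved)] × [P(starved)/P(DTT)].

DTT can lower P by an unknown factor, so using C could invert your lipid estimates. Eliminate P by counting autophagosomes enclosing membrane rings in electron micrographs of fusion-defective *fsc1Δ* cells, scoring over 50 per condition at matched times. Order the demands by rings per cell, corroborated by imaging vacuolar delivery in fusion-competent cells. These counts do not supply absolute rates.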